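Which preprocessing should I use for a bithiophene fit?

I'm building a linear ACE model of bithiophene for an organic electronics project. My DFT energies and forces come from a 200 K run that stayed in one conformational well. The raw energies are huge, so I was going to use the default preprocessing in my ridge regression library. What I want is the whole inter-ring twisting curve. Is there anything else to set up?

Best answer: Your curve extends beyond the only well you sampled, which makes the energy offset matter. Ridge libraries usually fit an intercept, effectively centering your energies. ACE then rates free atoms as favorably as bithiophene, and an unseen barrier can become a dip, although held-out errors look slightly better.

Switch off centering and the intercept. Calculate lone carbon, hydrogen and sulfur atoms with matching DFT settings and ground-state spins. Pin your one-body terms to these values, then fit the remaining binding energies with the forces. This advice has limited direct testing, so spot-check unsampled angles with DFT.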